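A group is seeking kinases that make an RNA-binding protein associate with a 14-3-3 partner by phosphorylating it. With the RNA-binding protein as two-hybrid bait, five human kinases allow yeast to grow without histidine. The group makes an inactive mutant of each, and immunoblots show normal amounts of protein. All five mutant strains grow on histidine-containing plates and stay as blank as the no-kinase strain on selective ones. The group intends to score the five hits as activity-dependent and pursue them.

A growth reporter shows that bait and prey have come together, whether a phosphate or a third protein brought that about.

**Question 1. When does this make an inactive mutant hard to interpret, and is that so here?**

The difficulty arises when the mutant still supports growth. A kinase might then connect the partners physically, producing enough signal to hide an additional effect of phosphorylation. Here every mutant is expressed and none supports selective growth. No such connection is carrying the reporter, so the group can read the plates at face value.

**Question 2. How should the group proceed?**

It should go ahead as intended. It repeats each test with fresh transformants, including the mutant and an empty-prey control, and removes anything irreproducible or independent of prey. It records the rest as requiring activity in yeast. Co-immunoprecipitation with the prey can help set the order of work, since nonbinders are simplest to interpret.

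For routine confirmation, it expresses the bait in mammalian cells alongside active kinase, mutant or empty vector, at comparable levels. It measures phosphoprotein stain per total protein in the immunoprecipitated bait, and the fraction of input bait retained by immobilized recombinant prey. Kinases whose active form lifts both values over both controls, beyond replicate scatter, move on to a functional assay with graded doses of each form.

**Question 3. What remains unproven?**

Needing catalysis in yeast does not identify the substrate, which is why confirmation is still worthwhile. An unchanged stain means only "not detected", as one new phosphate can be lost among many. Assigning the site takes a non-phosphorylatable bait mutant, showing direct action takes purified components, and showing a normal cellular role takes perturbation of the endogenous kinase.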